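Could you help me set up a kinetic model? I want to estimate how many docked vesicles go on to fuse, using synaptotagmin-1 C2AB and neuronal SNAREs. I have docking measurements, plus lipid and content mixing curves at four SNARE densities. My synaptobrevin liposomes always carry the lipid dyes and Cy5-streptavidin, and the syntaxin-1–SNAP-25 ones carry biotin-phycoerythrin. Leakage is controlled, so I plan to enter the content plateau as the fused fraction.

First test that plateau, because your estimate depends on it. With C2AB, lipid and content amplitudes can both change greatly depending on which population holds which probes, even with leakage blocked. Make a second pair with every probe on the opposite side, matched for size, protein incorporation, lipid concentration and probe spectra. Run it beside your original arrangement at each density, using independent preparations. If they agree, calibrate and then fit. If they differ beyond preparation scatter, report both, and enter neither value nor their average as the fused fraction.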